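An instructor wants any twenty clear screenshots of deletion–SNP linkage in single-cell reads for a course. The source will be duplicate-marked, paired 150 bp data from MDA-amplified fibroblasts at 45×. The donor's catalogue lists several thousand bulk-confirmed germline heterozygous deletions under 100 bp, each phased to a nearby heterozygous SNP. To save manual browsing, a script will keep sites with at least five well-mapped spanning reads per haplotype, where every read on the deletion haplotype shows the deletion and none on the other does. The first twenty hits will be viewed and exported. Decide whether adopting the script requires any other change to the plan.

Inside a lysed fibroblast, each haplotype starts as a single template, and whichever is primed first can run far ahead during MDA. Some loci will end up with almost all their reads from one allele, even at 45×. Would such a site reach the instructor? It would fail the requirement for five reads per haplotype and simply drop out.

A fragment that does amplify may slip in a repeat or switch templates, separating the deletion from its SNP. If the resulting read contradicts the phase, the script rejects the site. An artefact is also very unlikely to pose as the variant, because every candidate is already confirmed in bulk and phased. Library duplicates are marked, and although MDA copies are not independent molecules, an illustration of known linkage does not need them to be.

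Next the fragment is sequenced and aligned. Can 150 bases hold both the deletion junction and the SNP? Often they cannot, and longer deletions may be soft-clipped instead of drawn as tidy gaps. The survivors will therefore favour short deletions close to their SNPs in easily mapped sequence. That bias would matter for estimating dropout or caller accuracy, but here it favours exactly the pictures students can read.

Might too few survive? Twenty out of several thousand requires a pass rate of about one percent or less. Even with uneven amplification and strict agreement, that seems comfortably achievable at this depth, and running the script reveals the yield as quickly as any pilot would.

Finally, the reads appear on screen. The first twenty hits may all lie on one chromosome, which is harmless when any twenty will do. A site could pass and still look cluttered, but each is already going to be viewed before export, so an unclear picture would not enter the course unseen.

The script selects for the same features the instructor would have sought by browsing, and no conclusion rests on the sites it discards. Adopt it and leave the rest of the plan as it is.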